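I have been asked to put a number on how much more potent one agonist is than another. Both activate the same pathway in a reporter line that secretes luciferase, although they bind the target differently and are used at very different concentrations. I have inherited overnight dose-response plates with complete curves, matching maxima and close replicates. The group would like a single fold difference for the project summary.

I should repeat the full curves at an early and a late time before quoting any fold difference. Luciferase in the medium records the history of signaling, and a slow agonist can keep gaining apparent potency after a fast one has almost settled. That could move my ratio tenfold or more. Nothing about the quality of the overnight curves would reveal it.

I will match cells, medium and handling, starting with 8 and 24 hours if this is an interferon reporter. My dilutions need room for a 100-fold shift, and the early signal must define both plateaus.

Calling the compounds A and B, I will calculate R(t) = EC50_B(t) / EC50_A(t) at each time and S = EC50(early) / EC50(late) for each compound. Then R(late) / R(early) = S_A / S_B. Across independent experiments, I will test whether log(S_A / S_B) differs from zero. If it does, I need more time points to see whether the ratio levels off.

I also want to see onset directly, so I will follow an upstream phosphorylation marker over the first several hours, normalized to a loading control. Each compound goes in at its own EC80, and I must record which readout time defined that dose. A lag would not prove anything about binding mode, since a very dilute compound may simply bind or accumulate slowly.

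If the shifts are similar, the summary gets one ratio for the tested window. Otherwise, it gets each ratio with its time, and neither is labeled the true value. If new plates are impossible, I will state that the gap could be very different at other times.

I cannot borrow a correction factor, because evidence on the size of this effect is narrow. Only showing that the measurement is at equilibrium would remove the concern.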